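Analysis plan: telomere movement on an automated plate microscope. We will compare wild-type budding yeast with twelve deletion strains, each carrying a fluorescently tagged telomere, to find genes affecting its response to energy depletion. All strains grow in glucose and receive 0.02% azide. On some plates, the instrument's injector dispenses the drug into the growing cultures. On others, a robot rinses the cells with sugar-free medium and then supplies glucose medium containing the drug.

Compare each mutant only with wild type that received azide by the same route, and move all remaining plates to a single route. Expect injection into a growing culture to slow chromatin about twice as much as dosing after a rinse. A pooled ranking could therefore identify the plate's handling as a gene effect. Stronger cytosolic acidification after injection is the likely cause, although that link is only correlative.

We will film after 30 minutes of treatment, at 0.5-second intervals for one minute. K will be the slope of the ensemble mean square displacement over the first ten lags, and slowing will be 1 − K(treated)/K(untreated) for each strain.

A bridging plate will carry both routes, plus untreated, starved and rinsed-then-refed wells at equal medium pH. Parallel samples will provide luciferase ATP readings, calibrated pHluorin readings and cell volumes. We will use this plate to check the gap at our telomere, because the expected size rests on a single locus. No hit will be called ATP-dependent from slowing alone.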